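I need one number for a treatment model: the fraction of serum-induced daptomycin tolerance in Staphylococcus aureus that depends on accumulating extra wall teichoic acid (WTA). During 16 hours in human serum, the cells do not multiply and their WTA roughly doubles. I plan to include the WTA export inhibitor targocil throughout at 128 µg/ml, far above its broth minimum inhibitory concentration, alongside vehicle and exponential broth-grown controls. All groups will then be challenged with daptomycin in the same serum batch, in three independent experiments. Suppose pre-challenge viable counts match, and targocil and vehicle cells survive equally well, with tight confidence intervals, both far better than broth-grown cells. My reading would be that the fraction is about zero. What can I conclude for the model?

Matching viable counts would rule out selection through substantial killing before challenge, and the broth comparison would show that tolerance developed. With tight intervals, I could say that targocil made little difference to survival. To turn that into a fraction due to extra WTA, though, I need the targocil cells to have actually lacked the extra WTA.

Do I know that? The doubling describes untreated cells in serum, and nothing planned measures WTA under targocil. My assurance is that 128 µg/ml is far above the broth MIC. But targocil is hydrophobic, and serum proteins could bind most of it. At 99% binding, for illustration, only about 1.3 µg/ml would be free. Limited solubility or loss over 16 hours could reduce exposure further. The MIC also describes inhibition of growth, which need not predict how completely export stops in non-dividing cells.

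Could the viable counts show that the drug worked? No, because these cells do not multiply anyway, so an active bacteriostatic inhibitor and an inactive one would give the same counts. Using one serum batch would simply reproduce any failure three times.

So equal survival fits two quite different situations. Either accumulation was blocked and tolerance did not need it, or accumulation continued and could account for much of the tolerance. Measuring WTA in the wall would separate them. It has to be purified wall, since an export block can leave precursors inside the cell.

I cannot enter zero on this result, and will leave the fraction undetermined for now. I will add one measurement to the same experiments: wall-bound WTA per cell at serum entry and at 16 hours, with targocil and vehicle. If targocil holds WTA near its starting level and survival still matches, about zero becomes a reasonable estimate, assuming the drug gives no offsetting protection. If WTA still rises substantially, the experiment has not supplied my number.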